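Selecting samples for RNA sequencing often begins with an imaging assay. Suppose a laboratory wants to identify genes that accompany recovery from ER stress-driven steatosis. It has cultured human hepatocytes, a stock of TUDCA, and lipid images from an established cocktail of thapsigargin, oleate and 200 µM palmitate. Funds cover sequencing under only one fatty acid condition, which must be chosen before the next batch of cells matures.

The natural first choice is the established cocktail with and without TUDCA, since it gives the most fat. However, a load that maximizes fat can abolish the chaperone's effect on lipid, leaving no recovery to sequence. Fatty acids alone may supply over half the signal, and even the remainder may resist rescue. Choose the load by imaging first.

1. Prepare 0, 50, 100 and 200 µM palmitate, all containing 25 µM oleate. Oleate is needed because thapsigargin by itself yields few droplets.
2. Give each mixture four treatments: vehicle, 1 µM thapsigargin, 500 µM TUDCA, and both drugs, adding TUDCA first. Include carrier and single-drug controls without fatty acids. These 19 groups occupy 57 wells in triplicate.
3. In parallel wells, measure CHOP and spliced XBP1 near 4 hours, before they fade. TUDCA should lower them if it is relieving stress.
4. At 18 hours, verify stable nuclear counts and measure lipid per cell. Call the fatty-acid-only value F, the thapsigargin value S, and the value with both drugs R.
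5. For each load, calculate the portion attributable to the stressor, (S − F)/S, and how much of that portion is reversed, (S − R)/(S − F). Disregard the second ratio when S and F are close. Note whether TUDCA also reduces lipid without thapsigargin.
6. Select the lowest load with a clear gap between S and F, looking first at 0 and 50 µM. Confirm rescue in independent cultures, then sequence all four treatments at that load.

The evidence for these concentrations is narrow, so repeat the pilot whenever the cell line or albumin ratio changes. Rescue supports a role for ER stress at the chosen load, but some expression changes will reflect TUDCA's other actions.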